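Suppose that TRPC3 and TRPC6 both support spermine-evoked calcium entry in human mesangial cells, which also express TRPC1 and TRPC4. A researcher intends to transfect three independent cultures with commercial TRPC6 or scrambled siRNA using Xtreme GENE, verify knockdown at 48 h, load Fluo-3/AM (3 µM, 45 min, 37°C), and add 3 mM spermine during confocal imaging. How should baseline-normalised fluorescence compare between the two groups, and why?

TRPC3 is a close relative of TRPC6 and supports the same response, so it is natural to ask whether the siRNA could silence both. Efficient silencing generally requires a near-perfect match over about 19 nucleotides, however, and commercial sequences are chosen to avoid such matches in related genes. TRPC3 and TRPC6 differ enough at the RNA level to make this straightforward, and TRPC1 and TRPC4 are more distant still. Any modest loss of TRPC3 would only deepen a reduction already expected from losing TRPC6, so it does not change the prediction.

**Fluorescence should rise in both groups, but the rise should be smaller with TRPC6 siRNA than with scrambled siRNA.**

Both traces will start at an F/F₀ of about 1, because each cell is normalised to its own baseline, which also largely corrects for differences in dye loading. Spermine at 3 mM activates the calcium-sensing receptor, stimulating phospholipase C to produce IP₃ and diacylglycerol. IP₃ releases stored calcium, while diacylglycerol opens channels containing TRPC3 and TRPC6. Fluo-3 brightens as cytosolic calcium rises, so the scrambled controls should show a clear increase.

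With knockdown confirmed at 48 h, fewer TRPC6-containing channels are available and less calcium enters. The F/F₀ response should therefore be lower, particularly during the sustained phase, which depends most on influx. It should not disappear, because TRPC3 still supports entry, some TRPC6 survives knockdown, and release from stores can still contribute. The exact size of the reduction depends on knockdown efficiency and the share of entry that requires TRPC6.

For the comparison, average the cells within each culture and compare peak F/F₀ and area under the curve across the three paired cultures.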